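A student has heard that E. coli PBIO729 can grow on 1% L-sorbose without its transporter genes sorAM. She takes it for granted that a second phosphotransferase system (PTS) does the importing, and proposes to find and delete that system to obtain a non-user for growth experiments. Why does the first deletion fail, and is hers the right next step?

**1. How does the growth arise, and is her explanation established?**

Growth on a sole carbon source requires the sugar to enter cells and be metabolised, but a growth curve does not identify the entry route. The sorAM mutant grows on 1% sorbose alone and retains its benefit from sorbose in broth. Import by other PTSs is the leading hypothesis, though she is wrong to treat it as settled. It is also conceivable that the surviving subunits, SorF and SorB, cooperate with membrane components from another system. Her search would rest on an assumption and need not turn up a single responsible transporter.

**2. What should she delete, and at what cost?**

She should delete the reductase gene sorE. This abolishes both growth on sorbose and the broth benefit while sparing growth on glucose and in LB. However, the mutant grows worse in broth containing 1% sorbose than in plain broth, perhaps through a buildup of phosphorylated sugar. Its disadvantage therefore reflects more than missing food, even if it vanishes without sorbose.

With a different strain or PTS sugar, a transporter mutant could be adequate, and she should keep one that shows no use. If use persisted, her first attempt should be an in-frame deletion of the earliest pathway-specific enzyme lacking a plausible replacement, followed by retesting and complementation.

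**3. How should she check and interpret her mutant?**

She should grow it and the parent for about 72 hours in minimal medium with 1% sorbose, glucose or no carbon. In broth, she should divide the area under each strain's growth curve with sorbose by the area without. Ratios clearly above one point to use, and those clearly below one show inhibition. She can then try less sorbose, although a dose that helps the parent and spares the mutant is not guaranteed. She should proceed with sorE and, if inhibition remains, report the combined effect of lost nutrition and sorbose sensitivity.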